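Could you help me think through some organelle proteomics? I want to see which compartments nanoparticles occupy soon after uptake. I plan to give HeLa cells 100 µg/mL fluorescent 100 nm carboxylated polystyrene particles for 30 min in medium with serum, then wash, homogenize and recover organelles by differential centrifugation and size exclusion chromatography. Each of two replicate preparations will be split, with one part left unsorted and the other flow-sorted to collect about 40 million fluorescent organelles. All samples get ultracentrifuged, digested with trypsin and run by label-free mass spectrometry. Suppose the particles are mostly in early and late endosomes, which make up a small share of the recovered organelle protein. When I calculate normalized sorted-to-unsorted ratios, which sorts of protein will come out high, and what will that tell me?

Let's follow a particle. In the medium it picks up a coat of serum proteins, and it carries some of that coat into an endosome. We break the cell, recover the endosome and sort on the particle's fluorescence, so we collect the membrane, lumen, particle and coat together. The unsorted sample holds the same things, diluted by other organelles. If labelled endosomes supply, say, 5% of its protein, a protein confined to them could rise roughly twentyfold after normalization. Proteins shared with empty endosomes or other compartments rise less.

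Could the coat swamp the signal? A 100 nm particle carries roughly 0.1 femtogram of protein, against perhaps a few femtograms for an endosome. Even several particles per vesicle should leave endosomal proteins readily visible. Coat proteins can still have some of the highest ratios, because they travel with the very thing we sort on. We should search bovine and human sequences together and set aside shared peptides where the origin is ambiguous.

Where else could the particle go? It could escape a broken endosome and adsorb homogenate proteins, or share a sorted droplet with an unrelated organelle. These events would have to dominate the collection to erase the enrichment. With gentle homogenization and dilute sorting, they are more likely to add background and compress ratios.

Finally, we pellet and digest. Forty million organelles give very roughly tens to hundreds of nanograms, which is workable with sensitive mass spectrometry, although we should match peptide loads and distrust ratios built on missing values. Loosely attached proteins may wash off along the way, while membrane proteins should stay.

So we expect early and late endosomal proteins to come out high, including RAB5, RAB7, LAMP1 and LAMP2, V-ATPase subunits and cathepsins, plus EEA1 if it stays attached. Mitochondrial, ER and nuclear proteins should be low. That pattern identifies the occupied compartments, although shared markers will not cleanly separate late endosomes from lysosomes, and ratios do not give the fraction of particles in each. Enriched bovine proteins report the particles' coat and accompanying cargo.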